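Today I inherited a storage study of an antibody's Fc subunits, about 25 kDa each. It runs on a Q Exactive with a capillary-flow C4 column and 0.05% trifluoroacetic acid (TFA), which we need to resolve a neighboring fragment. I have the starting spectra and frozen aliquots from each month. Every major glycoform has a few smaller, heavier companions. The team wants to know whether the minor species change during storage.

Before trending anything, I should see whether those companions sit at n × 113.993/z above their parents, with z the charge and n from 1 to 3. That would point to bound TFA.

My instinct is to turn up in-source collision-induced dissociation, but on Exactive-family instruments even its ceiling may accomplish nothing. All Ion Fragmentation (AIF) activates ions in the nitrogen-filled collision cell, where the lowest setting can strip most of the acid. The two energy settings are not on a common scale.

So I will inject one aliquot in triplicate with no activation, with source activation, and with minimum AIF. The evidence comes from a related model, which makes this check necessary. For a strong, a medium and a weak glycoform, I will sum the top three isotopes across the top three charge states, repeat for the satellites, and record unadducted intensity and the satellite-to-parent ratio.

Halving TFA would leave adducts, and switching to difluoroacetic acid could cost the separation, so AIF alone is my likely choice. If it causes no extra fragmentation, particularly sialic acid loss at 291.095 Da, I will use it for every time point, including the first.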